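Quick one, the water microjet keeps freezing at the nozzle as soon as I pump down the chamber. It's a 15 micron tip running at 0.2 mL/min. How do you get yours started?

Start the jet at atmospheric pressure, let it run straight and steady for a few minutes, then pump down gradually with the flow on. Any dribble or hanging drop freezes by evaporative cooling. Your flow gives about 19 m/s, so try starting at 0.3 to 0.4 mL/min if the pressure rating allows, and ease back once under vacuum.

If it still freezes, watch the tip with a camera:

- If the jet veers or wets the tip, suspect dirt or a chip. Flush or replace the nozzle, and fit an inline filter of 2 microns or finer.
- If it sputters first, suspect bubbles or pump pulsation. Degas the water, purge the line and add a pulse damper.
- If ice grows back from downstream, the jet is hitting something. Realign it into a warmed catcher, or move the cold trap farther away.

If your experiment allows, starting with 10 to 20% ethanol and switching to water without interrupting the flow can help. After a freeze, stop the liquid pump, vent and thaw fully, since pushing against ice can crack the tip. At shutdown, vent before stopping the flow.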